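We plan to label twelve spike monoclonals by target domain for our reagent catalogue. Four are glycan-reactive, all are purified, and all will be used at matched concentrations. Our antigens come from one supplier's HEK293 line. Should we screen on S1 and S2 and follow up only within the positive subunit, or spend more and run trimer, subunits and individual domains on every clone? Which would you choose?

Unequal antibody concentrations often spoil such comparisons, but you have matched yours. The real difference between your options is that the cheaper one treats a negative on a parent fragment as final for its contents.

That is risky because the same stretch of protein can behave differently within different boundaries. Changed accessibility and changed sugar processing are both plausible reasons, neither demonstrated. In your screen, a clone blank on S1 would never meet the N-terminal domain, and might be catalogued as "trimer only" despite being a good domain reagent.

Take the second option. An antibody can bind that domain at trimer level while showing nothing on S1, and a common cell line doesn't prevent it. Put trimer, S1, S2, N-terminal domain and receptor-binding domain side by side, preferably with two control antibodies to different epitopes per domain.

For the four glycan-reactive clones, write "binds isolated domain" at first. To upgrade that label, knock out each N-linked site in the domain, complex as well as oligomannose, and confirm the candidates in intact soluble spike.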